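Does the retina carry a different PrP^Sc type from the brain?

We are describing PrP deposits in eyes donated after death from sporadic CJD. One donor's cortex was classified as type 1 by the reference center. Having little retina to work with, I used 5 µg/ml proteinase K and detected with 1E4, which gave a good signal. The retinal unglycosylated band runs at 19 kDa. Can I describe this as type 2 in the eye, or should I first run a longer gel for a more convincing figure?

That blot cannot type the retina, and a longer gel will not help. In brain, type 1 alone can give a 19 kDa band with 1E4 at 5–10 µg/ml proteinase K, with 21 kDa dominating only above 25 µg/ml. Mostly protease-sensitive abnormal PrP can look similar. One would expect light digestion to leave longer fragments, but 1E4 may favor a short, weakly resistant one that more enzyme destroys. That explanation is unproven, and the observations come from very few brains, so you will have to check how retina behaves.

1. Divide the homogenate into equal aliquots and digest at 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C. The high doses matter most, so reserve material for them.
2. Treat type 1, type 2 and non-CJD brain identically. Add the donor's cortex and non-CJD retina, keeping buffer and tissue load comparable because both can shift the thresholds.
3. Probe parallel membranes with 1E4 and 3F4.
4. Interpret only doses where the type 1 control gives 21 kDa, the type 2 control gives 19 kDa and the negative tissues are blank. Expect this at 50 µg/ml or more.
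5. Follow the retinal band. Persistence at 19 kDa with both antibodies supports type 2. A change to 21 kDa supports type 1, matching the cortex. Suspect a mixture only if both bands last.
6. If the signal fades around 25 µg/ml and 3F4 is negative, assign no type. You may have too little material, or protease-sensitive PrP^Sc. Follow up with immunohistochemistry or phosphotungstate enrichment with and without proteinase K, against non-CJD retina.

If no retina remains, give the band size, antibody and digestion conditions, and call the type undetermined. Even "possible type 2" would suggest a difference between tissues that you have not demonstrated.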